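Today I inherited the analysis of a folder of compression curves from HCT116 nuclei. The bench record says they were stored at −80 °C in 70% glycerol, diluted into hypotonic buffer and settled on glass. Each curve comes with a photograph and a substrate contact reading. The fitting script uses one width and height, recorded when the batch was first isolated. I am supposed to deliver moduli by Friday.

Those fixed dimensions predate freezing, so I need to replace them. Dilution need not undo storage shrinkage, and widths could still be down a quarter and heights a third. Those fractions are too uncertain to substitute for measurement.

I'll average each photograph's long and short axes, halve that for R, and get h from the nucleus and substrate contact positions. Then I'll fit an adhesive two-plate model with contact radius √(R(2R − h)). I'll label the moduli as thawed values, compare them with similarly stored samples and request a fresh control.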